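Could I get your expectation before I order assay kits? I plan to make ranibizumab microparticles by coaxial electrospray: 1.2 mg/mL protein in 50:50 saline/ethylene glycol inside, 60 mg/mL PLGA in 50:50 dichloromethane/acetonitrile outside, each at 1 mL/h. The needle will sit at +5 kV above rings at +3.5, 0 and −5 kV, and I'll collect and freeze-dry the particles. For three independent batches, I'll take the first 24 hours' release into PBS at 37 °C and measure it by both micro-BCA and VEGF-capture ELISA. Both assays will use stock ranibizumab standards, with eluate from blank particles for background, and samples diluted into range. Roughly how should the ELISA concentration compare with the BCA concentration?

Let's start with what each assay sees. BCA counts protein whether or not it is folded, while the ELISA counts only fragment that still binds VEGF. A large gap therefore needs protein that is inactive but still dissolves into the PBS.

We might first suspect the voltage. Ten kilovolts across millimetres to centimetres gives roughly 10⁵ to 10⁷ V/m, allowing for concentration at the tip. Directly unfolding a protein takes something nearer 10⁸ V/m or more, and the field inside a conducting saline core is far below the field outside. Currents are typically below a microampere, so heating is slight too. We can set this aside.

Solvent contact is more credible, because acetonitrile can enter the core and dichloromethane provides an interface where protein can unfold. However, the streams meet only at the tip, the fine droplets lose these solvents quickly, and there is none of the prolonged homogenisation used to make an emulsion. Ranibizumab is also a fairly robust, disulfide-stabilised Fab. Some may be damaged here or during drying, but much of that will aggregate or remain with the polymer, escaping both assays. To halve our ratio, half of the released protein would have to be soluble yet inactive, which seems unlikely.

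We should also consider residual ethylene glycol or polymer products adding BCA colour. Blank eluate should account for that, provided the blanks have the same core liquid. At roughly 2% loading, a 10% burst from 10 mg of particles into 1 mL gives about 20 µg/mL, comfortably measurable by micro-BCA.

So we should expect the ELISA concentration to be close to the BCA concentration, probably a little lower, at roughly 80 to 100% of it. Both kits are suitable, though the ELISA will need much greater dilution. That ratio will describe the first day's release, rather than the protein still inside the particles.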